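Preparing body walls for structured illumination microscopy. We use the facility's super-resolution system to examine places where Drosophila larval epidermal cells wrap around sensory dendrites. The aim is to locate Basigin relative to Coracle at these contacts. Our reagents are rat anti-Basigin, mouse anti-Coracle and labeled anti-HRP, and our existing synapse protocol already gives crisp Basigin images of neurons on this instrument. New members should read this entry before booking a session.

Put anti-Basigin on the living fillet for 15 minutes, and only then fix it. Tissue fixed beforehand can show excellent neurons and neuromuscular junctions with no specific epidermal label, making Basigin at a contact look purely neuronal. Finer resolution cannot recover protein that the antibody never bound, and stripping away muscle is not a demonstrated remedy.

1. Incubate the fresh, unfixed preparation in primary for 15 minutes at room temperature, initially at 1:100 in detergent-free saline. This is the decisive step, and omitting detergent preserves the membranes.
2. Wash in PBS for 3 minutes, three times, to clear free antibody before crosslinking.
3. Transfer immediately to 4% paraformaldehyde for 18 minutes at room temperature with gentle agitation. Promptness limits the time available for labeled protein to move.
4. Use Tween-20 for washing, permeabilizing and blocking, because the rat antibody reportedly requires it in place of Triton X-100. Begin with 0.3%, which has not been optimized. Tween does not remove the need for step 1.
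5. Apply anti-Coracle and anti-HRP now that the cells are permeable. Coracle identifies septate junctions and wrapping sites, while HRP staining traces dendrites.
6. Incubate with cross-adsorbed secondaries to keep rat and mouse signals separate, then wash and mount without Triton.
7. Acquire fixed-first and no-primary controls under matching conditions, to reveal the effect of order and the background. Titrate on epidermal borders, since neuronal brightness cannot vouch for them. Look for overlap with Coracle there and along parts of dendrites.
8. Compare with independent Basigin GFP traps. Antibody can cluster proteins on live cells, and such clusters could pass for fine structure. Tags can also shift localization, so seek agreement between the two.

The procedure misses intracellular Basigin and has only qualitative support from a single antibody. Before assigning signal at a contact to the epidermis, test whether epidermal knockdown removes it.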